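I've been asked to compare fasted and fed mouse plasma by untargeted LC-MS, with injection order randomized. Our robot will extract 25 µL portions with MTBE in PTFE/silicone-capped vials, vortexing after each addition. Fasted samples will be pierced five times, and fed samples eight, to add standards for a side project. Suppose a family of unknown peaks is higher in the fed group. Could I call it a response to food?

Instrument drift comes to mind first, but randomization keeps it from tracking diet. What does track diet is wear on a barrier that touches solvent. Wherever a thin, resistant skin covers something extractable, breaking the skin makes the hidden layer an ingredient of the sample.

My skin is PTFE, with silicone beneath, so both groups will pick up polysiloxanes. Eight punctures may well release more than five, and I could end up crediting food with peaks from the cap. Spacings of 74.019 Da within the family would point to silicone.

Equalizing the punctures is sensible, but it would leave everything contaminated. I'll also order plain PTFE discs, which leave no elastomer to extract and should shrink those peaks by about two orders of magnitude. With them I need a point style 5 needle, conical with a side port, because blunt ones can cut plugs out of the disc. The lack of resealing is manageable with a 4°C tray and short waits. I'll run blanks through every puncture and vortex before I attribute any unknown to feeding.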